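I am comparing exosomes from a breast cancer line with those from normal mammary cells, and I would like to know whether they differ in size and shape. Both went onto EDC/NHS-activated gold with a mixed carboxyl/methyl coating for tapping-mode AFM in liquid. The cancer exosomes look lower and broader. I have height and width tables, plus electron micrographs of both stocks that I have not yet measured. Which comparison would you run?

I would repeat the deposition before comparing anything. Your coating can flatten soft vesicles disproportionately, so the contrast may reflect their response to the chip. It can also cut volume-equivalent diameters by about half. If breakage or biased binding is responsible, no volume formula will help.

Put both stocks on poly-L-lysine/glutaraldehyde mica, where you can expect better capture and greater heights. Use 30 minutes of 0.01% poly-L-lysine, 30 minutes of 0.2% glutaraldehyde and 30 minutes of sample in amine-free buffer, rinsing with PBS every time. Keep the discs submerged and scan that day.

Take height H and tip-corrected diameter D from roughly 100 exosomes per line. Plot H/D against (D²H)^(1/3) for each surface. A downward slope means that bigger vesicles flatten more. Do not rely on average H/D, since fragments can look round.

Now measure your micrographs, and compare the cell lines on whichever surface better reproduces those sizes. My recommendation has a narrow evidence base, so let that check decide. Describe any remaining shape difference as one between immobilized particles.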